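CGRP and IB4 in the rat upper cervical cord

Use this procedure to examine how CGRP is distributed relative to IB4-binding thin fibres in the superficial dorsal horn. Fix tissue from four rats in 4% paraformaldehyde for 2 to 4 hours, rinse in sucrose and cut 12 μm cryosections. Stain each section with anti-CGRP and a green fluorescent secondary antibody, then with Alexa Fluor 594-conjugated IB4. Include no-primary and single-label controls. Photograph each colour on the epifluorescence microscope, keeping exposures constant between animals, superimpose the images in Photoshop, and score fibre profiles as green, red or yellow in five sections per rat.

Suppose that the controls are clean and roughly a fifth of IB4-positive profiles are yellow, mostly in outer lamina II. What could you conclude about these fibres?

Let's start with what makes a pixel yellow: green and red light arriving at the same place in the image. Our clean controls argue against bleed-through and nonspecific secondary binding, but they cannot tell us whether both colours came from one axon.

Now we draw the section side-on. It is 12 μm thick, while these fibres are roughly 0.2 to 1 μm across, and epifluorescence collects light from the whole depth. Separate green and red axons lying above one another will look yellow.

What would we see if no fibre carried both markers? CGRP is dense in lamina I and outer II, and IB4 in lamina II, so we would get yellow where the two meshworks intermingle, in outer lamina II. In such dense neuropil, chance overlap could plausibly supply the entire fifth. Some rat sensory neurons do carry both markers, so part is probably real, but we cannot say how much.

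We can conclude that the two distributions overlap in outer lamina II, but not that a fifth of IB4 fibres contain CGRP. For that, we need high-resolution confocal stacks, following both labels along individual axons and comparing against a slightly shifted channel, or double-label electron microscopy.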